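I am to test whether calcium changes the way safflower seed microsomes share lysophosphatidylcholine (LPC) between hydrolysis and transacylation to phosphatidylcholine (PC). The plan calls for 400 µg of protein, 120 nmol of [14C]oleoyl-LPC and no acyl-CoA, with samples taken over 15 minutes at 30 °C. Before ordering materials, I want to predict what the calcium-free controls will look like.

I am tempted to write "lots of substrate, so lots of PC", but that extrapolates to a high setting with nothing in between. Output often climbs, peaks and falls as a process is pressed. A magnetic mill can grind dried root less finely at full speed, possibly because its impactor no longer completes each stroke.

My speed dial is the LPC dose. These membranes carry around 14 nmol/mg, making 5.6 nmol per tube, and I would be adding over twenty times that. The mill can't tell me what follows. What is known for safflower, on scant evidence and without an explanation, is that a large excess can yield mainly free fatty acid. My controls could well show mostly hydrolysis, leaving little transacylation in which to see a calcium effect.

I will therefore measure this batch's LPC by thin-layer and gas chromatography, then add an equal or slightly smaller amount, likely 4–5 nmol. Extra counts must come from hotter stock. I then expect roughly three parts transacylation label to one part fatty acid, provided I include diacylglycerol, which is probably made from the new PC. For nanomoles, I will use the stock specific activity multiplied by added/(added + endogenous) LPC.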